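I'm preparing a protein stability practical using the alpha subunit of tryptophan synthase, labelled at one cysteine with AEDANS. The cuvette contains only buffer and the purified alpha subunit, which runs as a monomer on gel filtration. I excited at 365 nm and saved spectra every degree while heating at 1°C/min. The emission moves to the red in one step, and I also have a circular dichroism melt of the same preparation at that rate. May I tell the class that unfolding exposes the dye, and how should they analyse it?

Shifts like yours arise because polar surroundings relax around excited AEDANS and lower the energy of the light it emits. A dye partly sheltered by folded protein therefore usually emits at longer wavelengths once unfolding lets more water reach it.

The direction becomes a poor guide to the underlying event when heating can detach the labelled subunit from a partner. The detached subunit then has its own spectrum, which may even be bluer than that of the complex and must be measured separately. Although your protein belongs to a complex in the cell, your cuvette holds only the monomeric alpha subunit. It is free from the outset, so the ordinary exposure reading applies.

Have the students work through the following steps.

1. Remove the buffer background from every spectrum, then divide the intensity at 450 nm by that at 535 nm. This ratio will fall as the emission reddens.

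2. Draw a line through the readings before the drop and another through those after it. Extend both across the transition to allow for gradual temperature effects.

3. At each temperature, divide the distance the ratio has fallen below the first line by the gap between the lines. This gives a progress value, P, running from zero to one.

4. Fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. Here T0.5 marks half the signal change, and d describes how broad the change is.

5. Compare the curve with your circular dichroism melt. Similar midpoints support overall unfolding, whereas an earlier dye step suggests local loosening near the label.

Before the class, cool a heated sample and scan it again. If the original spectrum does not return, have the students label their midpoint as apparent and quote the heating rate. They can explain the red shift as increased exposure of the dye to water.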